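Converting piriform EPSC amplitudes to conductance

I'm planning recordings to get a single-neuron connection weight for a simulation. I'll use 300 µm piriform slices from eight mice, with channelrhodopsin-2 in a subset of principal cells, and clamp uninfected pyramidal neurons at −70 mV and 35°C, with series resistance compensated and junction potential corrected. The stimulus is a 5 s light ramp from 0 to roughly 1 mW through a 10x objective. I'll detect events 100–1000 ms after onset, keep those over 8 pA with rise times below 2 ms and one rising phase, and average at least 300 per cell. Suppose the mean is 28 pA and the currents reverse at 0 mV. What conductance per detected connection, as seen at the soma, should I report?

The conversion is g = I/(V − E_rev), and it gives a single-connection value provided that each event comes mainly from one presynaptic neuron.

A brief bright flash would violate that by firing many cells together. A slow ramp brings cells to threshold at different times, according to their expression and excitability, and your window covers only its dim beginning, up to about 0.2 mW. Two inputs would have to arrive within roughly a millisecond to pass as one smooth, fast rise. At an illustrative 20–50 events per second, that would happen by chance for only about 2–5% of events. More widely separated pairs show an inflection or a slow rise and are rejected by your criteria. The remaining sums would raise the mean by a few percent at most at those rates, which is small beside the variation among connections and does not warrant a correction.

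With the junction potential corrected and reversal at 0 mV, the driving force is 70 mV. Holding at −70 mV also keeps NMDA receptors largely blocked, so the result is essentially a peak AMPA conductance. The 8 pA cutoff and dendritic filtering are already covered by describing it as detected and as seen at the soma.

The calculation is 28 pA / 70 mV, so report a mean peak conductance of **0.4 nS per detected connection**.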